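A clear band in a gel cast with bacterial walls, my dear student, marks an enzyme that cuts them. But material must leave the gel for a band to appear. Weak enzymes can go unseen, probably because a heavily crosslinked wall holds together after a few cuts.

Likewise, mild Newcastle disease vaccine vectors are counted by the damage they do to cultured cells. Some cell lines become infected yet barely change, so counts come out low. Both assays demand a collapse that the activity needn't cause.

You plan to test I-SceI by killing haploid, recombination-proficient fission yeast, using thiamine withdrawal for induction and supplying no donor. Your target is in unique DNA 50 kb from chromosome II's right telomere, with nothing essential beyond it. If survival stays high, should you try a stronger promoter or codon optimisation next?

Your test also waits for a collapse, so it will overlook whatever damage can be tolerated. The cut yeast is your intact-looking wall, and you could spend months improving an efficient enzyme.

A break there can heal in almost every cell. The tip is discarded, and degradation travels about 19 kb inward to a repeat that gains a new end by recombination. More enzyme cannot recut a vanished target.

Instead, measure cutting by qPCR across the site, normalised to an uncut locus, sampling from about 12 to 24 hours after thiamine withdrawal because this induction is slow. If it is efficient, move the target to lys1, between essential genes and away from flanking direct repeats, and repeat your plating.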